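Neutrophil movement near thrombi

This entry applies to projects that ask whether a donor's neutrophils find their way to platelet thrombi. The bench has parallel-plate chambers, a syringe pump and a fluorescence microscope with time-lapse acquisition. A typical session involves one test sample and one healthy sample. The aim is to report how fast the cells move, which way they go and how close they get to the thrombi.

The essential rule is to keep whole blood flowing until the last frame. Buffer gives cleaner pictures, but washout slows healthy neutrophils and erases their upstream bias, even with calcium and magnesium. Pausing the pump does the same. The likely reason is that guidance depends on continuing thrombus growth. Do not assume platelet-poor plasma will sustain it.

1. Coat with fibrillar collagen at 0.2 mg/mL. Fibrinogen, fibronectin and von Willebrand factor do not give the large thrombi needed.
2. Use hirudinated blood within three hours, adding 1 µM DiOC6 and 2 µg/mL Hoechst. Direct labeling makes rinsing unnecessary.
3. Set the pump to Q = γwh²/6, where γ is 100 s⁻¹, w is channel width and h is height. Higher shear makes chemotaxis less reliable and eventually favors downstream rolling.
4. Load thirty minutes of blood plus dead volume, because refilling interrupts flow. For a 2 × 0.1 mm channel running at 20 µL/min, the run itself consumes 0.6 mL.
5. Wait ten minutes for thrombi to form, then film for twenty at the same rate, so that platelets keep arriving.
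6. Outline thrombi at successive times, because a single outline misplaces growing edges.
7. Inspect tracks and speed distributions to set rolling cells aside, since they follow the current. For crawlers, measure speed, step angles to the flow and distance from cell center to nearest thrombus edge.
8. Generate equally many random tracks per donor, with matched lengths and speeds and random starts in the same field. Their distances show what chance produces.
9. Confirm upstream bias and closer-than-random positions in healthy controls, because normal speed does not prove guidance. Expect some wandering cells and occasional donors without clear proximity. If direction is missing, inspect flow, shear and thrombus growth.
10. Run washout or stopped flow separately as a negative control. The size of the slowing is poorly established, so measure it on our equipment.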